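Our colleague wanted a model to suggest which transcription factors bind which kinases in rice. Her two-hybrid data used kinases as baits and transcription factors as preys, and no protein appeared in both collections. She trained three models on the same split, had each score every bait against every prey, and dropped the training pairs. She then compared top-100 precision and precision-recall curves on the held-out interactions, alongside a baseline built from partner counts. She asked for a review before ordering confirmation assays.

The comparison is sound as it stands. When models score a whole interaction matrix, a reviewer should ask whether some cells pair a protein with itself. Such cells are positive far more often than others, so a model that favors them can lead in cross-validation, and again at the bench, while discovering hardly any partners. In that case one counts the self-pairs in each top list and compares the models on and off the diagonal.

Her baits and preys, however, are separate sets of proteins. Every cell joins a kinase to a different protein, whatever its position in the table. Some of her transcription factors may well form homodimers, but those interactions appear in neither the candidates nor the held-out positives and cannot count as hits. Masking would remove nothing, and her precision already measures partner finding.

Her baseline covers the separate concern that a model might just favor well-connected proteins. She should take the best model's list as ranked and order the assays, with the usual positive and random reference pairs.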